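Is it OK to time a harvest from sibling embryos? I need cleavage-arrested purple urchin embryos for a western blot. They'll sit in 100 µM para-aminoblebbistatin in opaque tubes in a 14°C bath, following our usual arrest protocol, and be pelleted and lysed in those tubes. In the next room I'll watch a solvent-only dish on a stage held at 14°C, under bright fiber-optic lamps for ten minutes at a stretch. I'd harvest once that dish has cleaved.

Watching the siblings and harvesting when they have divided is the usual first choice, and it is right here.

Lamps like yours cause trouble when they shine on the drug-arrested embryos themselves. Those start constricting under 5–7 minutes of intense white fiber-optic light and can finish division with the inhibitor still around them. In your arrangement, the only illuminated embryos are in solvent. The treated ones remain in opaque tubes in another room through lysis, so neither the light nor its heat reaches them. A comparison of lit and dark arrested embryos would test an exposure your samples never receive.

Use one fertilization for both cultures, and keep the dish at the bath temperature as planned so that it stays a good clock. If you normally confirm arrest, withdraw a drop, inspect it promptly at low magnification, and discard it. Some elongation, a shallow waist or paired nuclei are consistent with a working block. When the siblings have cleaved, note the time and collect your tubes.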